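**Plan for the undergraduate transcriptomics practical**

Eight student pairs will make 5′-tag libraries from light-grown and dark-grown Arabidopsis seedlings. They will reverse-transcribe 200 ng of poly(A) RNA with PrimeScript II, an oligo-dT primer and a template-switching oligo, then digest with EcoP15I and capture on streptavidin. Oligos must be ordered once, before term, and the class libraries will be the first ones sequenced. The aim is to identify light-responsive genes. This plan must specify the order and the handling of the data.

Order both the oligo-dT primer and the template-switching oligo (TSO) with 5′ biotin-TEG, and give the TSO its own PCR handle.

**Rationale.** Capture alone would call for biotin only on the TSO. Practical experience, however, is that an unmodified oligo-dT primer yields byproducts containing its own sequence and that biotin-TEG suppresses them. Discarding those reads afterward would not recover the lost sequencing depth.

**Preparation.** Students will use 1.2 µM of each oligo for reverse transcription. The three-cycle first PCR will contain 0.3 µM each of the modified oligo-dT primer and a biotin-TEG primer matching the TSO, which must also be ordered. Since the beads can retain biotinylated poly(A)-end fragments, students will select 5′ tags by twelve cycles of PCR from the ligated adaptor and the TSO handle, followed by gel purification.

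**Analysis.** Each pair will first record the fraction of unfiltered reads containing stretches of the oligo-dT primer in either orientation. They will then remove those reads, map the remaining 25-base tags, normalize for library size, and compare gene counts between light and dark seedlings.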